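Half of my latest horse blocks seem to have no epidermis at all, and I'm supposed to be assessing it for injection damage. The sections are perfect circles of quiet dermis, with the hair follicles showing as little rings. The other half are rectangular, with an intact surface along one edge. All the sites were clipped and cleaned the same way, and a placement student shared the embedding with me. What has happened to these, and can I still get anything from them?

Those punches have almost certainly been embedded on end, so you are cutting parallel to the skin surface. A cylinder cut that way gives circles with follicles as rings, whereas one lying on its side gives your rectangles. Many should be recoverable, but stop cutting them for now.

What you can save depends on which end faced the blade:

- If the deep end was cut first, the epidermis is still in the block. Melt it out, turn the punch 90 degrees and re-embed it on its side.
- If the epidermis was cut first, it may have been lost during trimming. Check the earliest slides and any saved ribbons. The remaining dermis can still show deeper injection damage.

To tell which you have, melt one block and inspect both ends under a dissecting microscope for pigment and hair stubble. Try the rescue on that one, then check the rest individually. Cut levels about 100 to 200 µm apart through the centre, since a needle track is easily missed.

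Where the surface has gone, record the epidermis as not assessable and use any reserved tissue. Quiet dermis at one level doesn't exclude damage above it.

For the next batch, ink the surface, bisect larger punches vertically and embed the cut faces down. Showing the student one slide of each kind should make the point quickly.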